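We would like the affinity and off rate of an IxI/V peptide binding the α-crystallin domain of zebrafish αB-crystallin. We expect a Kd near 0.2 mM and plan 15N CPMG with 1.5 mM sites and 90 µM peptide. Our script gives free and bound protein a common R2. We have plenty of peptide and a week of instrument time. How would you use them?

Spend the first day titrating to about 95% saturation by HSQC, following intensities as well as positions. In human HSP27, a common-R2 fit gets the shift changes right while making binding look roughly tenfold weaker than titration does. Whether your domain shares this behaviour is an open question, so run the CPMG as planned and compare the two affinities.

If they match and both states relax alike, your script is adequate. If they diverge and groove signals stay dim at the end of the titration, remeasure both stocks, since missing peptide also lowers the bound fraction. Confirm too that the lineshapes demand a high bound R2 after free-bound exchange is included.

Then solve Kd = (1.5 − x)(0.09 − x)/x for the smaller root, using the titration Kd in mM and correcting the concentrations if necessary. Lock the bound fraction at x/1.5 and make bound R2 adjustable. This sacrifices an independent Kd, with no assurance of a truer off rate. In that case, report the titration affinity and show the off rates from both fits.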